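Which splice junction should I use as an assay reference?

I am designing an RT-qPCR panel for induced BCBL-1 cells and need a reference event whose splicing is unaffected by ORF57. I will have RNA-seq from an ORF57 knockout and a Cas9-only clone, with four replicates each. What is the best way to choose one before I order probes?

Most people would pick the junction that changes least. But induced Cas9-only BCBL-1 clones have much less ORF57 than parental cells, so that only shows stability between little and none.

Induce parental cells with both clones, blot against parental dilutions, and measure each candidate's spliced fraction. If the control is low and only parental cells differ from the knockout, suspect dosage and discard that candidate. If all three agree, the knockout could still be compensating, so try acute depletion in parental cells. Order probes for a candidate that stays steady through both checks.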